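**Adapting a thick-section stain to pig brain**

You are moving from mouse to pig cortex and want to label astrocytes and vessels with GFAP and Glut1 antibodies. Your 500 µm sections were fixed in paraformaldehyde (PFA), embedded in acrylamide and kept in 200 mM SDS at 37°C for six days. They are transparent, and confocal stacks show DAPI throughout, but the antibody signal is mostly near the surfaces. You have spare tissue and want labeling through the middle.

**Likely cause.** The sections may have spent too long in SDS. In mouse brain of this thickness under these conditions, labeling is best after one to two days and becomes shallower by three, probably because epitopes are damaged. Transparency, normal DAPI and a bright surface do not exclude this, and further clearing may make it worse.

**Remedy.** The timing rests on few antibodies, and results differ between labs, so establish it for pig using uncleared tissue.

1. Fix tissue from three animals in 4% PFA for 48 hours at 4°C. Embed in 4% acrylamide without added PFA, and use 500 µm sections.
2. Clear matched sections for one, two or three days at 37°C in 200 mM SDS, 20 mM sodium borate and 20 mM sodium sulfite, pH 8.5–9. This is the essential comparison.
3. Wash for a day in PBS with 0.2% Triton X-100, then heat in that buffer for one hour at 50°C. Avoid citrate boiling and temperatures above 70°C.
4. Stain at room temperature with 5 µg/mL antibody, preferably directly conjugated. Stop at 18–24 hours to expose penetration differences.
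5. Image the full thickness with identical settings. Segment each plane and subtract the mean intensity outside the mask from the mean inside.
6. For each antibody, compare the depths at which this signal falls to half its maximum. Compare brightness too, since tissue that has lost epitopes consumes less antibody and can stain deeply but faintly.
7. In additional sections, vary gel PFA, heating and staining temperature individually. Combine changes that help without substantially harming either marker, or stain the markers separately.
8. Stain for the full duration, starting with three days, and confirm that the center is labeled.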